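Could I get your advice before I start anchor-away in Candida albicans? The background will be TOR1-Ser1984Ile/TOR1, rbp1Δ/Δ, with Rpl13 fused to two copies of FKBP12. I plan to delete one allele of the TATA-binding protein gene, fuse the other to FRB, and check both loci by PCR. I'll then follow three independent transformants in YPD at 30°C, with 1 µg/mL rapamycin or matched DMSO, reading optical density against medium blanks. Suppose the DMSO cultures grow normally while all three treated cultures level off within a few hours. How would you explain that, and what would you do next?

Let's follow the rapamycin from the medium into the cell. In wild-type Candida it binds Rbp1, and that complex inhibits Tor1, so could we simply be watching an antifungal work? That would require substantial TOR inhibition in this background. We have deleted Rbp1, and although the FKBP12 on our ribosomes could still present drug to wild-type Tor1, the Ser1984Ile allele supplies a dominant resistant kinase. Any residual slowing is very unlikely to produce a plateau.

Next, the drug-loaded anchor captures TBP-FRB, and ribosomal subunits carry it out of the nucleus. What gets left behind? Anchors greatly outnumber TBP, so little should stay free. An overlooked untagged allele would escape, but we are checking both loci, and escape would keep cells growing. Normal growth in DMSO also tells us that the single tagged copy works.

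With TBP gone from promoters, transcription by all three nuclear polymerases falls. Existing messages and ribosomes sustain growth briefly, then biomass stops accumulating. Finally we read that biomass as scattered light. Shape changes or clumping can distort the number, but they are unlikely to turn normal growth into a sustained plateau.

So we would explain the result as successful nuclear depletion of essential TBP, with the expected delay. Next we would run the untagged parent with and without rapamycin, expecting continued growth, then confirm relocation by microscopy and loss of promoter occupancy by ChIP. For direct transcriptional effects, we would sample within roughly 30 to 60 minutes, before arrest adds secondary changes.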